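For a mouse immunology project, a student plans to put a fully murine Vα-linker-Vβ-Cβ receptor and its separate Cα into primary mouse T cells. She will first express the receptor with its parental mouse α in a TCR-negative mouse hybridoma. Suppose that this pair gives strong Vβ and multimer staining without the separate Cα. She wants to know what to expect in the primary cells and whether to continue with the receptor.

**1. Does the bright staining predict heavy mispairing in mouse T cells?**

It shows that the chains can pair, but not how often they will when β is present. With human α and a single-chain receptor bearing mouse Cβ, full-length human β can remove most mispairing. That finding comes from human cells, so here an overestimate is a risk to test.

She cannot count on protection either. Human β may win because human Cα prefers human Cβ, or because it has no tethered Vα, and the cause is unsettled. Her constant domains are species-matched, and mouse α can mispair heavily with a mouse single-chain receptor even in primary human T cells.

**2. What should she do to find out?**

She should first silence the receptor with a CDR3α point mutation and verify that, with Cα, it reaches the surface but binds no multimer. Rescue by parental α then indicates Vα replacement, as opposed to simple borrowing of Cα.

Next she should express the mutant alone, with Cα, with parental α, and with parental α plus a full-length mouse β from another Vβ family. Unsilenced receptor plus Cα, with and without an unrelated α, shows how much intended binding survives. She should stain everything for Vβ and multimer and, if parental α gives no rescue, try other α chains by Vβ staining.

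Finally, she should put mutant plus parental α into primary mouse T cells, substituting Cα for background, and measure binding and responses to pulsed peptide and processed antigen. In human T cells overexpressing parental α, hybrids can function despite disappearing in the competition assay.

**3. What decides the receptor's fate?**

If β eliminates restored binding, she should keep it and advance only after the primary-cell test. If mispairing persists, she should try a Vα-linker disulfide, which reduces replacement in other receptors, and retest before giving it up.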